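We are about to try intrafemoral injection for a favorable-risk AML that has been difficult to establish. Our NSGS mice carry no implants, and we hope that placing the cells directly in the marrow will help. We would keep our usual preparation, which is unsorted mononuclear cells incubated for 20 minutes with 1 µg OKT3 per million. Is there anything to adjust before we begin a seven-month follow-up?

Yes. That pretreatment can fail inside bone, letting donor T cells cause graft-versus-host disease before a slow AML establishes. If OKT3 remains your only control, inject intravenously. If you need the femoral route, physically deplete T cells or purify blasts first. About 6 µg OKT3 per million cells is another option for bone, but pilot it. Evidence is sparse and laboratories disagree, so check monthly human CD3 staining and regular weights in mice given this particular sample. A vigorous AML could conceal the problem by outcompeting the T cells.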